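# Measuring foamy virus infection with a Tas-dependent indicator

**Will most infected cells turn on the indicator?**

It depends on the marker used to count them. HT1080 indicator cells make GFP in response to the viral transactivator Tas. When replication-competent prototype foamy virus expresses RFP from a constitutive RSV promoter, only about one red cell in ten is green at two days, even though the cells are permissive. Planning for half leaves you fivefold short of double-positive events.

Expecting high overlap is right when RFP is linked to Tas through a 2A peptide, because that marker only reveals cells making Tas.

Why the RSV marker gives so many red-only cells isn't established. They may carry silent or defective proviruses, or the inserted cassette may reduce or delay Tas expression. Don't call them latent without showing reactivation. The active share is also not established for unmodified virus, other cell types or later times.

**Which marker should I use, and what should I report?**

Use the constitutive marker to see how often that reporter virus produces Tas activity, and the linked marker to count active infections.

Report both the RFP titer and the green share of red cells, since either alone can miss or understate inhibition. With the linked marker, human PHF11 lowers titer about tenfold while the share stays high. With the RSV marker, it lowers the share about tenfold and titer only about threefold. Integration is unaffected, so even the RSV marker is not a fully independent count of infection.

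A workable way to measure integration is to count drug-resistant colonies from an envelope-deficient vector carrying a resistance gene, at a multiplicity below 0.01, with an integrase inhibitor control.

**How many cells should I collect?**

For k double-positive events, collect N = k/(f × p) cells, where f is the red fraction and p is the green share of red cells. The relative standard error of p is about sqrt((1 − p)/k).

With f = 0.01 and p = 0.1, collecting 400,000 cells gives 400 events and about 5% relative error. Size each condition separately, since p = 0.01 requires four million cells, or twelve million if f also falls threefold.

**How do I check my own system?**

Infect at low multiplicity with each reporter, add 10 μM raltegravir at 24 hours to block spread, and read overlap on days two and four. If only constitutive overlap is low, size from that value. If both are low, test the indicator with separately delivered Tas. If both are high, collect fewer cells. If overlap rises, allow for delayed activation.

Without this check, plan on p = 0.1 for the constitutive marker, or 0.01 under strong inhibition.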